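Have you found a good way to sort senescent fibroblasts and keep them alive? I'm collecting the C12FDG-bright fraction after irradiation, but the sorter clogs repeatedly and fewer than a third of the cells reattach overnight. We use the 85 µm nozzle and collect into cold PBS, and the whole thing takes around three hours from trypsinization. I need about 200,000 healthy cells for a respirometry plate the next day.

The nozzle is probably your main problem, since senescent fibroblasts are large and shear easily. Hours in PBS add to the losses.

- Use a 130 µm nozzle at about 10 to 12 psi and a low flow rate.
- Detach with Accutase, resuspend at one million cells/mL with 1% BSA and DNase I in magnesium-containing buffer, and strain through 70 µm.
- Collect into room-temperature, HEPES-buffered medium with 20% serum, harvesting in batches to plate within an hour.
- Sort about 400,000, spin at 200 g, and seed coated wells. Normalize respiration to attached cell counts.

If your staining uses bafilomycin, omit it, since it can impair survival and respiration. If recovery stays poor, skip sorting, as cultures are usually mostly senescent ten days after 10 to 20 Gy.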